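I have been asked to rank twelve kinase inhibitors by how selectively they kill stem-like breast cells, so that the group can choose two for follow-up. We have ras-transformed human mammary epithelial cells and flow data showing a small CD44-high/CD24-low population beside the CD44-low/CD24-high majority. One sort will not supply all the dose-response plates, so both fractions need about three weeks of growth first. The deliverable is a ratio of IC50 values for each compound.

The usual move would be to fill flasks with serum-free mammosphere medium to protect stemness, but that could ruin both halves of my ratio. Once attached in that medium, stem-like cells can produce epithelial CD44-low/CD24-high progeny within two weeks, while sorted non-stem cells die. A selective inhibitor could then look mediocre because I tested it on a mixture. The medium enriches stem-like cells in suspension largely because the others die, which does not show that it holds their state.

The ranking therefore depends most on how I expand the cells.

1. I will sort each fraction to above 99.5% purity.
2. I will grow both attached in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, plus penicillin/streptomycin. This can maintain both phenotypes for about a month. Puromycin at 1 µg/mL goes in only if our line is resistant.
3. I will choose seeding densities and split times from each fraction's measured growth, as there is no established optimum.
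4. I will stain for CD44 and CD24 weekly and on dosing day, gating against parental cells. The stem-like culture should stay mesenchymal, vimentin-positive and cytokeratin-14-negative. If epithelial islands appear or CD24 rises, I will check the medium before sorting again.
5. I will seed spare cells at 5,000 per well in ultralow-attachment 96-well plates, then dissociate and reseed after seven days. Stem-like cells should make spheres again, and non-stem cells only tiny aggregates.

The evidence is narrow, other labs report mixed results, and serum itself is not proven to be the stabiliser. Before committing compounds, I will give both fractions 14 days in each candidate medium and compare viability, markers and morphology. I will calculate IC50 ratios only from cultures that still match their sorted identity.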